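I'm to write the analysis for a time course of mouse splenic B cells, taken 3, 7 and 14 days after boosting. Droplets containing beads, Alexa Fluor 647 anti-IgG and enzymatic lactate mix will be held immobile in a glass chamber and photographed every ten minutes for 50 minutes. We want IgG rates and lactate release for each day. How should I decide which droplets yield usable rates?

Drift would normally head my list, but these droplets can't move. The harder issue is that each cell is bathed in two assays at once. Cell and reagent together can consume a label, and a filter that silently removes the casualties changes the population being described.

Here the lactate mix enables some B cells to destroy Alexa Fluor 647, probably through oxidation. Their share can exceed half and shifts with timing, so quietly rejecting them would lower the apparent lactate release unevenly across days, possibly inventing a trend.

I'll ask for a live, mix-free run on each day. Before fitting secretion, my code will compute 100 × (first − lowest later intensity) / first for every whole droplet. The threshold will be the median plus three standard deviations of occupied mix-free droplets. Cells over it stay in the table, with IgG marked unmeasurable. I'll report their fraction daily and, wherever it's large, draw the IgG time course from the mix-free runs.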